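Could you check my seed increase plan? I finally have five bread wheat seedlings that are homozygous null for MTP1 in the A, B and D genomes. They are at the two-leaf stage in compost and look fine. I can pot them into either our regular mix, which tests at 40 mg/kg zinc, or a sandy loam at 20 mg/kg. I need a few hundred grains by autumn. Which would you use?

Use neither, as you should expect no selfed seed from both. These plants let zinc flood their flowers, and regular compost sterilises both sexes. The loam would only make them look healthier.

Wash their roots free of compost now and replant in half sand, half perlite by volume. Give a full nutrient solution with ZnSO₄ cut to 0.005 µM, three times a week until harvest. This has had little testing across cultivars, so grow wild-type siblings alongside and check that iodine stains the pollen black just before flowering.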